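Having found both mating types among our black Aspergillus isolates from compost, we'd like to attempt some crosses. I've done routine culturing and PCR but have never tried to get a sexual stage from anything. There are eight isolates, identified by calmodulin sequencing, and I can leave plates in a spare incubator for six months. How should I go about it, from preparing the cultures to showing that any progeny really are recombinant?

Start by pairing opposite mating types within each species, giving priority to any A. tubingensis, which has a known sexual stage. A. niger itself is a long shot, as it has no confirmed sexual cycle. Purify each isolate from a single spore, recheck its mating type and freeze stocks. Then screen for sclerotia for three to four weeks, because the ascospores form inside them. Try mixed cereal agar, oatmeal agar and Czapek yeast agar with autoclaved raisins, and favour pairs with at least one good producer. For A. niger, also spread 25 to 100 conidia on malt extract agar with 1% (v/v) Triton X-100 at 30°C, which often induces sclerotia within a week. These can stay empty even with both mating types present, so keep the other media in your crosses. In other species, check first that Triton induces at all.

For each cross, mix equal amounts of fresh conidia at about 500,000 per ml and spread 10 to 20 microlitres on mixed cereal agar or your best medium, diluting to the sparse inoculum above for Triton plates. Set up around ten plates per pair, plus each parent alone. Incubate in darkness at 30°C, with some at 25°C if you have room. Pour deep plates and bag them after two weeks, since drying out is the main avoidable failure.

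From month three, slice open 20 or so sclerotia per cross monthly and look for asci and ornamented ascospores in squashes. Leave plenty for the end, as maturation can take five or six months. As a second route, move some washed sclerotia onto moist sterile sand after a month.

The main trap in recovering progeny is carrying over parental conidia. Wash fertile sclerotia in 0.05% Tween, treat for two minutes in 0.5% hypochlorite, rinse and open aseptically. Dilute the ascospores onto malt agar and pick 30 to 50 single germlings. Don't rely on heat selection without testing that the ascospores survive it.

While waiting, find four to six unlinked microsatellites or SNPs that distinguish the parents, and type progeny for these and mating type. Recombinants will show new combinations, with one parental allele per locus and roughly 1:1 segregation overall. Both alleles together suggest a mixture or diploid. If you get only empty sclerotia, extend the incubation and try a known fertile A. tubingensis pair as a control.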